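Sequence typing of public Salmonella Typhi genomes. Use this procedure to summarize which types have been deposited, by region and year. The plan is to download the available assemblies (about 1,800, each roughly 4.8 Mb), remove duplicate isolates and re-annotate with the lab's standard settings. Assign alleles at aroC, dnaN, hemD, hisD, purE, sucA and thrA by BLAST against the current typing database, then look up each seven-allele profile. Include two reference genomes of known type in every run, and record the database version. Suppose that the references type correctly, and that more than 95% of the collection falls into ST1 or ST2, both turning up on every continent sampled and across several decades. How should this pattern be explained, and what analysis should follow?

Let's imagine our summary proved wrong even though both references typed correctly. Those references can't reveal defects in other people's assemblies, so broken or missing loci are the first suspect. But our seven fragments total only about 3.3 kb of 4.8 Mb and lie in single-copy housekeeping genes, whereas assemblies mostly break at repeats. A missing locus should produce an incomplete profile, and more than 95% were typed. With exact, full-length matches required, gaps can account for only a few percent and cannot create this dominance.

The other unseen step is our interpretation. Typhi is a young, genetically uniform, human-restricted lineage, and we are reading less than 0.1% of its genome. Two isolates separated by a few hundred SNPs would, roughly, be expected to differ at well under one site in these fragments. Distinct lineages will therefore routinely share a type, and ST1 and ST2 themselves differ at only one locus. Deposits also favor outbreaks and travelers, which affects proportions but is unlikely to explain the overall uniformity.

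We should read the pattern as the real, expected result of Typhi's low diversity and the limited resolution of seven-locus typing. Sharing a type across continents and decades doesn't establish recent transmission or special fitness. We can report the table as a description of deposited genomes, then build a recombination-masked core-genome SNP phylogeny against CT18, assign GenoTyphi lineages such as 4.3.1 (H58), and map region, year and resistance determinants onto it.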